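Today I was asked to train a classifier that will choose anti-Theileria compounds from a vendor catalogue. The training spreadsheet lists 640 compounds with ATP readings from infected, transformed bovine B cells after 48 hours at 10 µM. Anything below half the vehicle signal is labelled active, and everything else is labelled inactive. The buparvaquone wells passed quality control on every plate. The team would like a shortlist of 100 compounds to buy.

The labels matter more here than my choice of model. Trained on this sheet, it would learn to predict B cell inhibition, including ordinary toxicity. It would also learn to reject any compound that rivals buparvaquone at lowering parasite load while leaving growth intact. Cross-validation would conceal the error, because the held-out labels share it.

Such compounds are documented from only one series in culture, so I cannot guess an error rate and correct for it. I will mark antiparasitic activity as undetermined and ask for imaging. If 640 is too many, we should choose a subset by chemical diversity, without consulting ATP values.

The lab should repeat the exposure with vehicle and buparvaquone (50 ng/mL), stain with DAPI and a parasite nuclear marker, and score at least 50 cells per condition in three experiments. My training target becomes 1 − (treated parasite nuclei per cell / vehicle parasite nuclei per cell), with actives lying beyond three standard deviations of vehicle.

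Host count gets its own column, flagging hits that need a toxicity check in uninfected cells. The shopping list can follow once I have those labels.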